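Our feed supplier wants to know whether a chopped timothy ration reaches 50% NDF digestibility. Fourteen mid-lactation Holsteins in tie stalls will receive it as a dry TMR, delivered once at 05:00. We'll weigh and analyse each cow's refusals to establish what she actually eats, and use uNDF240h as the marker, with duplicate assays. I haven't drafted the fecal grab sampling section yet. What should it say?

Most people would first ask about cows sorting out the long hay, but your refusal analyses already account for that. I'd think harder about judging a daily average against a fixed cutoff using brief observations. If the thing observed climbs and falls on a regular schedule, the observer's working hours can decide which side of the line it lands on. Neither more subjects nor duplicate assays will help, since all inherit the same offset.

Fecal uNDF240h follows such a schedule, probably because bouts of eating and rumination move gut contents at an uneven pace. Fecal NDF changes proportionally less, so calculated digestibility goes up when the marker does. With an error of perhaps one to three points, an early crew could fail a ration that just meets the target, and a late-afternoon crew could pass one that just misses.

Write the section in hours since feed delivery. On a dry TMR fed each morning, marker and digestibility tend to be at their lowest from hour 0 to hour 4 and near their highest at hour 12. One sample at hour 8, or a pair at hours 12 and 24, should represent the day better. I'd specify the pair: 17:00 and the next 05:00 delivery, for three days, averaged by cow. Those timings aren't extensively validated, and your verdict may turn on a point or two. So also collect from several cows every three hours, day and night, and pool equal dry weights per cow. Check that the paired estimates don't fall consistently above or below those composites, and revise the times if they do.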